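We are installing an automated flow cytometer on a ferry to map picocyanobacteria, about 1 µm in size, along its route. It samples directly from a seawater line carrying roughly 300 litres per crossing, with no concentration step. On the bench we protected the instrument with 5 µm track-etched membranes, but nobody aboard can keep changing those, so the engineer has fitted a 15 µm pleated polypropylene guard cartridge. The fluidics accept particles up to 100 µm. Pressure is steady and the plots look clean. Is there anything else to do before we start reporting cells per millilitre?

Your guard filter is now made of fibres, and every cell must cross it before being counted. A track-etched membrane offers open holes, but a fibrous sheet can capture 1 µm cells inside its thickness, however it is folded. Its rating only describes the large things it stops. Even a 20 µm element could make your abundances a third to a half too low while the plots look perfectly normal.

Go much coarser than the cell size suggests, and measure what gets through.

1. Obtain a few 35 µm pleated polypropylene elements. This grade can pass small cells about as freely as a 5 µm membrane. Confirm with the supplier that it reliably stops particles above your instrument's limit.
2. Prepare a well-mixed tank of Synechococcus culture diluted in seawater medium, and count it directly on the cytometer.
3. Pump it through the whole installation at the normal line speed. Do repeat runs with the new element, the fitted one and your bench membrane.
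4. Count the collected outflow. Recovery is (outflow concentration × outflow volume) / (tank concentration × volume pumped). When the volumes are equal, this reduces to the ratio of concentrations.
5. Divide each element's recovery by the membrane's to allow for losses in the shared plumbing. Keep an element that scores close to one. If none does, test a coarser grade within the instrument's tolerance.
6. Compare upstream and downstream counts in natural seawater, both when the element is new and after a full service interval, because collected material may change what it retains. Buy spares once it passes.

Larger plankton will now reach the detector, so distinguish your cells by scatter and fluorescence. The outflow will not be a clean size fraction.

Treat 35 µm as a first guess, since the evidence behind it is sparse. A woven strainer, larger target cells or cells riding on particles would each need a separate check.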